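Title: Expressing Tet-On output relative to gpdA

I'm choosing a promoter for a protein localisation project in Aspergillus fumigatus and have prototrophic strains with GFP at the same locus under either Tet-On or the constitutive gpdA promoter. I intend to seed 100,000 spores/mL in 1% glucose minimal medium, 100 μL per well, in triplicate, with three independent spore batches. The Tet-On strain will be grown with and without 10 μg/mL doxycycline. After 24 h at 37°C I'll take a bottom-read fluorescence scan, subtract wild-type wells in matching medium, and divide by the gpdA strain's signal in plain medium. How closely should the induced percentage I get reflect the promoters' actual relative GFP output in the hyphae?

Let's follow the GFP from promoter to detector. Both strains make the same protein from the same locus, and it stays inside the hyphae, so folding, turnover and maturation losses should largely cancel. Doxycycline is present from the start, and any induction lag falls when there is very little biomass.

Next we sum that GFP over a well, which makes the amount and position of mycelium matter. Could doxycycline reduce growth in the numerator only? A 20% growth loss would lower our percentage by about a fifth, but 10 μg/mL is an ordinary inducing dose that A. fumigatus generally tolerates well. Some hyphae will grow towards the surface and be read less efficiently, but equally seeded prototrophs should distribute themselves similarly, and scanning averages out patchiness.

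Finally, the light has to get out. Doxycycline absorbs mainly in the ultraviolet, so it removes little at GFP wavelengths, and our matching wild-type wells subtract its background along with fungal autofluorescence.

We should therefore get a good approximation of relative GFP output, plausibly within roughly 10–20% of the true ratio, provided the gpdA signal does not saturate the detector. That is adequate for choosing a promoter at this dose, medium and time.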